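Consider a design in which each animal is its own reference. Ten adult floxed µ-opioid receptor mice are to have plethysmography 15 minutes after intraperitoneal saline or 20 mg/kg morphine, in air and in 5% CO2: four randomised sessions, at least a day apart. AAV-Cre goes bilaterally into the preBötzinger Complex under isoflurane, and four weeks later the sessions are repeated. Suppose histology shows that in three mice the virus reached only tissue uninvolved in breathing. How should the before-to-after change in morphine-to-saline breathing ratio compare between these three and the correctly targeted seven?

Cre removes the floxed receptor gene only in transduced cells, so morphine loses its direct action there while still acting elsewhere. Dividing breathing rate under morphine by the rate under saline, in the same gas, gives us each animal's sensitivity, with a ratio nearer one meaning less depression.

We might wonder whether the first round of morphine could raise the later ratio through tolerance. However, each mouse receives only two doses before surgery, each cleared within hours, followed by four drug-free weeks. Substantial tolerance generally needs sustained or frequent exposure, develops less readily for respiratory depression than for analgesia, and fades after dosing stops. Any residue should be negligible, and all ten mice share the same dosing history, so it could not create a difference between the groups.

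We therefore expect the three mistargeted mice to show little or no change, with morphine slowing their breathing about as much as before. In the seven correctly targeted mice, the ratio should rise towards one, in air and probably in 5% CO2 as well. The rescue should be partial, because receptors remain at other respiratory sites, including the parabrachial and Kölliker-Fuse region, and in untransduced preBötzinger neurons. Although three animals give only a rough estimate, they share the surgery, virus and elapsed time, so a larger rise in the seven supports attributing the rescue to receptor loss in the preBötzinger Complex.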